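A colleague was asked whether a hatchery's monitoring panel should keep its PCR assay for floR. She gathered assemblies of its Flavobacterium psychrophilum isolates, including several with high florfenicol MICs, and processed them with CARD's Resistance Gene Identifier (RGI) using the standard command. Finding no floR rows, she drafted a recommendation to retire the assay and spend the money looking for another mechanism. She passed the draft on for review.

The recommendation should wait. RGI's bitscore cutoff can be so tight that a full-length, 99%-identical floR is rated Loose, which default output hides. If the hatchery's isolates share that variant, every carrier disappears. Rerun `rgi main` with `--include_loose` and keep hits with at least 80% identity and 80–120% of reference length, confirming that the alignment covers most of the reference. These thresholds are unvalidated, so inspect borderline hits. Run ResFinder on every assembly and settle disagreements by direct alignment. Decide the assay's future from those calls.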